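Averages are poor at reporting events that involve only some of their contents. Whatever is unaffected waters down whatever is affected.

Take the bacteria that coat a laboratory well, forming a ring at the waterline and a layer on the floor. Respiration without oxygen can boost mainly the floor layer. Measure both together, and a thick ring can make that boost almost disappear.

Or take Canada's FRAX fracture calculator, which asks simply whether you have had a fracture. An old spinal fracture signals more risk than many other old breaks, but the shared "yes" blurs that excess. Each number conceals a distinction that matters.

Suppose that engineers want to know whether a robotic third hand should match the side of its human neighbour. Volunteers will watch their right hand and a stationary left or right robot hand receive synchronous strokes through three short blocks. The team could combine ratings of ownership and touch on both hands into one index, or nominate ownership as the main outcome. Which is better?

The index would repeat the blurring. Ownership is the likely counterpart of the floor layer or spinal fracture, and touch supplies the diluting bulk. The engineers could wrongly decide that side is irrelevant. Doctors can apply a correction factor to FRAX, but none is established for this index.

Choose ownership. With a rubber hand beside a visible real one, the wrong side weakens ownership while double touch can remain about as vivid. That evidence is slim, and robots may differ, so record both and plot them separately in a pilot. If the pattern carries over, only ownership should fall appreciably. Then test side on each volunteer's ownership difference, keeping touch secondary.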